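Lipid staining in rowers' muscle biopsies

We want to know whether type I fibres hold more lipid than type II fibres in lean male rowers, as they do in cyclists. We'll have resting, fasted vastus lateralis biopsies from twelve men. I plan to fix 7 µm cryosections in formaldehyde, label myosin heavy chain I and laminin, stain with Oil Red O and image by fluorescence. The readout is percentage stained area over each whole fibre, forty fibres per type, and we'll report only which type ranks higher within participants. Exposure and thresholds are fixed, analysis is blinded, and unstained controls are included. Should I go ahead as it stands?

Since you only want a ranking within each man, an artefact matters if it can erase or reverse the difference between neighbouring fibres. Stained area certainly isn't proportional to lipid mass. Droplets overlap through a 7 µm section, bright ones look larger than they are, and the smallest fall below threshold. Overlap compresses the high end, but lean muscle is far from fully covered with stain, so the richer fibre should still score higher. Missing small droplets could reverse things only if type II fibres hid a large store in much finer droplets, which is a stretch given the sizeable type I excess expected in endurance athletes.

Fibre size deserves a thought because rowers can have large fibres of both types. Percentage area accounts for that and gives you a measure of lipid density, which is the sensible meaning of your question. Outlining the whole fibre with laminin also includes the droplets just beneath the sarcolemma, so differences in where the two types store lipid won't bias you as they might with a central sampling box. The outline excludes fat cells between fibres too.

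Processing can lose some lipid, since formaldehyde doesn't fix triglyceride and the staining solvent can extract or merge droplets. However, both types sit intermingled in the same section and get identical treatment. That makes absolute values less trustworthy while giving little reason for the order to flip. Fasted, resting biopsies also avoid the preferential depletion of type I stores that follows exercise.

Finally, myosin I labelling leaves IIa and IIx pooled and puts any slow hybrids with type I. That blurs the subtypes, but you aren't making claims about them, and hybrids would tend to narrow the gap. Forty fibres per type in twelve men is ample for a consistent difference, with each man counted as one observation.

Yes, go ahead as it stands. I'm quite confident this method will tell you which type ranks higher in your rowers.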